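Dear colleague,

Seeing bleached halos around an Arabidopsis mutant's veins, you might hastily conclude that a silencing RNA made there passes normally between cells. Yet mutants with defective channels still bleach, probably because the RNA also travels through sap and less affected channels.

Likewise, mammalian cells lacking the sorting factor AP-1 can empty cargo from the Golgi at normal speed, because it escapes in tubules that depend on microtubules. In both cases, a detour seems to conceal the blockage. Now consider your plan.

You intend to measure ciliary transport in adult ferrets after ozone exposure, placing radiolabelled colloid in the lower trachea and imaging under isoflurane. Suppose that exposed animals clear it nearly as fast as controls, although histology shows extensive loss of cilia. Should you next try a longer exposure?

Tracer disappearance, like bleaching or Golgi emptying, doesn't reveal the path taken. Your damaged path is ciliary, and the likely detour is exhaled air. Anesthetized mice with immotile cilia can retain about 80% of normal clearance, so I suspect you would be mistaking severe injury for mild.

Keep the exposure and change the measurement. Deposit tracer immediately after confirmed euthanasia, hold the body horizontal at 37°C, and start imaging within 30 seconds. Subtracting an airflow allowance won't work, because its contribution grows as cilia fail. Findings vary between laboratories and may not transfer to adult ferrets, so pilot both groups alive and euthanized. If airflow is responsible, controls should keep most of their clearance after death, while animals without working cilia should lose nearly all.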